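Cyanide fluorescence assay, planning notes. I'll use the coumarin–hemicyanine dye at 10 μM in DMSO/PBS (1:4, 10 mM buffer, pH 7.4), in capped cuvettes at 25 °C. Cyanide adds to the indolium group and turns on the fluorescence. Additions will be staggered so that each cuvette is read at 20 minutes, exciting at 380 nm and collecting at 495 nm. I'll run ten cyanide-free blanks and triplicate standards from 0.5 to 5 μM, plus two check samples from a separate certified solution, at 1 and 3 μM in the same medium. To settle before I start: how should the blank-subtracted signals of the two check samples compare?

Once your cyanide enters pH 7.4 buffer, most becomes HCN, and a little moves into the headspace. The caps limit escape, and with equal fill volumes both samples lose the same small fraction, preserving their ratio.

The remainder reacts with the dye, and that reaction may be unfinished at 20 minutes. With dye in excess and timing matched, however, nearly the same fraction converts in each cuvette. The samples consume at most 10% and 30% of the dye, so depletion should lower the ratio by only roughly 5% at worst. First-order decay of the adduct would also remove equal fractions, while background from dye breakdown is largely covered by blanks of the same age. You would need most of the dye to disappear within 20 minutes for it to become limiting, which is unlikely under these mild conditions.

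Finally, leftover dye can absorb some excitation or emitted light. Only the difference between cuvettes matters, and a 2 μM difference in dye should change the ratio by roughly a few percent.

You should expect the 3 μM check to give about three times the blank-subtracted signal of the 1 μM check, with both falling on your calibration line. The plan is sound as written.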